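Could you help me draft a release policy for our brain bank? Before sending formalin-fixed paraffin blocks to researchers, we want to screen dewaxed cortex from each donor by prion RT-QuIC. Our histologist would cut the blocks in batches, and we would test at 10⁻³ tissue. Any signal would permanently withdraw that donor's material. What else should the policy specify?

That rule could withdraw prion-free donors. Embedded human brain amplifies at 10⁻² to 10⁻³, but in one assay, and perhaps others, some negatives also react there.

Have your histologist exclude carry-over first, using one unused blade to deface each block and another to sample it. Then set the screening dilution where known positives separate best from dozens of matched negatives, trying 10⁻⁴ first. Some weak cases escape at that dilution, so release forms should say "not detected". Quarantine reactive donors' blocks, and decide on withdrawal after testing a clean recut.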